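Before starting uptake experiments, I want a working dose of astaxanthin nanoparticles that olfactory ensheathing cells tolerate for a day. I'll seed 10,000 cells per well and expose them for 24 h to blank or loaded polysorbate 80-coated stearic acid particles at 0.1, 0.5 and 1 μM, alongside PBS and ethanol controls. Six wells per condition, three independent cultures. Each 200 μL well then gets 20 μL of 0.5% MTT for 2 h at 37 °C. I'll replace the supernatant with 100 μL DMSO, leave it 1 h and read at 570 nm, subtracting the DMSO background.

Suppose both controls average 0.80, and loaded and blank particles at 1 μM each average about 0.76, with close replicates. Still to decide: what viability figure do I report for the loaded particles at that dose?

Let's put the amounts on the board, because astaxanthin is a coloured antioxidant and could conceivably reduce MTT or add absorbance without any help from cells. At 1 μM in 200 μL, we have 0.2 nmol per well. We add 100 μg of MTT, about 240 nmol, and an absorbance of 0.80 corresponds to roughly 15 to 20 nmol of formazan. Even if each astaxanthin molecule made one formazan, we would gain only about 1% of the signal. Its own colour matters less still, since it absorbs weakly at 570 nm and most leaves with the supernatant. The matching blank particles also argue against a contribution from the cargo.

Could the carrier bind the dye? We have about 0.12 μg of astaxanthin per well, so even a fiftyfold excess of carrier is only 6 μg against 100 μg of MTT. That cannot plausibly deplete the reagent, and DMSO should release any formazan associated with cellular lipid.

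We should also ask whether saturation could hide a loss of cells. We consume under a tenth of the MTT in two hours, and 0.80 is comfortably within a plate reader's range, so a flattened response is unlikely.

We therefore take 0.76 divided by 0.80 and report about 95% viability by MTT relative to control, with the spread across the three cultures. The blank particles also give 95%, so loading adds no detectable toxicity, and 1 μM is a reasonable working dose for 24 hours.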